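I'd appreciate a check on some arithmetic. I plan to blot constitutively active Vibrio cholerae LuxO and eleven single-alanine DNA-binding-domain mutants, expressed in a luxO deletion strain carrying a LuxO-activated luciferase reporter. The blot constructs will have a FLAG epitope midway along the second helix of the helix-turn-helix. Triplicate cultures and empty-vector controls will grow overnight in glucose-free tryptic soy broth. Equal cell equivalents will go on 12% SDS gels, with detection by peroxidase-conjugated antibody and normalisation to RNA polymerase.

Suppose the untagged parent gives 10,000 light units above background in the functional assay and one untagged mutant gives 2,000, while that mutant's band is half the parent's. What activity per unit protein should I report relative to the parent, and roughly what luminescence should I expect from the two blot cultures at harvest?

The division gives me 0.2 of the light over 0.5 of the protein, or 40%, provided both numbers describe the same protein. Following each back, though, I find that the light comes from untagged LuxO, while the band comes from LuxO with FLAG in the middle of the second helix of its helix-turn-helix.

That is the recognition helix, which sits in the major groove. FLAG is DYKDDDDK, eight mostly acidic residues, which would disrupt the helix and put negative charge against the DNA backbone. The tagged protein can be translated, but it is very unlikely to bind the reporter promoter, and constitutive activation won't repair that. Activation without DNA binding is possible for heavily overexpressed sigma-54 activators, but I'd expect it to be weak. On the gel, SDS unfolds everything, so inactive protein still gives a good band.

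Could that band still tell me how much untagged protein there was? It measures what survives degradation, and the tag disturbs the very fold whose stability the alanine might change. A destabilising substitution could have little further effect in an already broken domain, or the combination could be degraded faster than either alone. That distortion could easily match the twofold correction being applied, and normalising to RNA polymerase only corrects loading.

I would therefore report that the untagged mutant gives 20% of the parent's reporter output, with activity per unit protein undetermined. I'd expect both blot cultures to glow at about the empty-vector level, roughly zero above background, rather than 10,000 and 2,000. To get the ratio, I'd blot the untagged cultures with an anti-LuxO antibody, or move FLAG to a terminus, confirm that the tagged parent retains activity, and measure light and protein in the same cultures. If those ratios held, 40% would be the abundance-normalised output.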